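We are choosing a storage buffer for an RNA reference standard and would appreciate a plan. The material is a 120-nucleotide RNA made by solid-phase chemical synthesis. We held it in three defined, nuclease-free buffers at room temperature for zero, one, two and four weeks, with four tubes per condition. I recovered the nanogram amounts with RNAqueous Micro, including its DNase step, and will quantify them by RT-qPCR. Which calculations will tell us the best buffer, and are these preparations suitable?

Data like these arise when reverse transcriptase copies the surviving RNA and qPCR counts the copies. A strand broken within the assayed region no longer contributes, so degradation appears as a rising Cq.

The count can mislead when RNA comes from cells, because genomic DNA may amplify too. In small biological samples, the RNAqueous DNase can leave DNA that persists through a second digest. There, the RNeasy Plus Micro gDNA Eliminator column is a reasonable default, checked by no-RT qPCR for a multicopy repeat.

Your RNA was made chemically and stored in defined buffers. No genome or DNA transcription template ever entered the tubes, so there is no such carryover to remove and no repeat to assay. Use the preparations you have.

1. Make a tenfold dilution series from a frozen aliquot of the standard, covering the expected sample range.

2. Reverse transcribe equal volumes of all eluates and standards with the same specific primer. Do not equalize RNA mass, which could conceal losses.

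3. Run triplicate qPCR wells with routine no-template controls, spreading buffers and time points evenly across plates.

4. Fit Cq against log10 copies. Calculate efficiency as 10^(−1/slope) − 1, and look for about 90 to 110%.

5. Convert each tube's mean Cq to copies. Divide by the mean at week zero for the same buffer, which allows for differences in recovery between buffers.

6. Plot the natural logarithm of that fraction against time, treating tubes as the replicates. If the plot is roughly straight, its slope is −k and the half-life is 0.693/k.

7. Compare the slopes and their confidence intervals, and choose the buffer with the slowest loss. If they cannot be distinguished, extend the storage period.

The result describes survival of the region your assay covers, so use an amplicon spanning most of the molecule.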